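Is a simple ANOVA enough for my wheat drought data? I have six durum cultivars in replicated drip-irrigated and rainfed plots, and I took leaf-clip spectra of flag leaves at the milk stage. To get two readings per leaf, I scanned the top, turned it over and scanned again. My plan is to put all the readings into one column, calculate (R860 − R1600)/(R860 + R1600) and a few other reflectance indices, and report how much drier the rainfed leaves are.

That ANOVA would treat a systematic difference as noise and count each leaf twice. Expect your second readings to look wetter, because the lower face is more reflective in the near infrared and less so near 1600 nm. Turning a leaf over adds no water, and the strong absorptions at 1400 and 1900 nm actually favour the upper face. The 1600 nm difference probably involves structure or composition.

Fortunately, your scan order recovers the labels. Graph the average second-minus-first spectrum to see which indices are vulnerable. Then fit this model to each:

`index ~ face * regime + cultivar + (1 | plot/leaf)`

Keep the interaction, since the near-infrared gap may be clear only under irrigation, making your drought effect depend on face. Report affected indices separately by face, even normalized ones.

For your headline result, try equivalent water thickness from inverting the PROSPECT leaf model. It tends to register drought without detectable face bias. The evidence is modest, so test it likewise, and compare some newly scanned leaves with (fresh mass − dry mass)/area.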